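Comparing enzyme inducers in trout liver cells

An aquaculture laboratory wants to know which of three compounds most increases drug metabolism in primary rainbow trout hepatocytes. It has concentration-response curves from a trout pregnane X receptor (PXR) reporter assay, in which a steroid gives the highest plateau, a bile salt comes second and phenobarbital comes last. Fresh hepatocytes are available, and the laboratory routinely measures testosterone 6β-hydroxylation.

Use the reporter curves to choose concentrations, and let the hepatocytes decide the ranking. A reporter can roughly locate the active range while misordering the maximal enzyme responses. In zebrafish hepatocytes, millimolar phenobarbital yields about twice the 6β-hydroxylation of androstanol, the stronger reporter agonist, even though fish lack the constitutive androstane receptor. The evidence is limited, and trout may differ, so keep all three compounds.

Expose the cells to a series spanning each reporter midpoint, with vehicle and viability controls. Begin with 48 hours, and extend phenobarbital to about 3 mM, since stopping at 100 μM could hide most of its effect. Then fit:

activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n)

Here C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Rank the hepatocyte maxima, and compare EC50 values between assays separately.

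Steroids and bile salts may underperform because hepatocytes clear them faster than reporter cells do. This explanation is untested, so check a weak response by measuring the parent compound remaining in the medium.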